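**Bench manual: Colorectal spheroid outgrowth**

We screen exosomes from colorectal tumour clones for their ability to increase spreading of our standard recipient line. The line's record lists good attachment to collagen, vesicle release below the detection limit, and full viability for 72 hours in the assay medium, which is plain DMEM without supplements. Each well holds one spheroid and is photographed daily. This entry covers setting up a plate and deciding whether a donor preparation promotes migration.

Outgrowth data arise as cells leave a spheroid under the combined influence of the medium, their own secretions and whatever we add. When the first two supply abundant growth factors and exosomes, a donor preparation can appear inactive, and the remedy is to inhibit secretion with GW4869 and add exosomes back. Our recipient releases no detectable vesicles and is assayed in plain DMEM, so that competing supply is missing. An inhibitor would have nothing measurable to suppress and would still disturb ceramide metabolism. Follow the ordinary addition procedure.

1. **Choose spheroids of similar diameter and rinse them in assay medium.** Starting size influences outgrowth, and rinsing removes leftover growth medium.

2. **Distribute them randomly among collagen-coated inner wells.** Outer wells evaporate faster, which can distort a treatment comparison.

3. **Add donor exosomes at 10 µg/mL protein, and repeat at 48 hours.** The second dose replaces material that has been taken up or degraded.

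4. **Give control wells liposomes or a cell-free mock isolate on the same schedule.** These reveal effects of lipid particles and purification contaminants, respectively.

5. **Take images at 0, 24, 48 and 72 hours.** Outline them all using one rule, and divide each area by its initial value so that larger spheroids gain no automatic advantage.

6. **Check viability and cell number at the end.** A larger footprint can come from better survival or more division as well as movement.

7. **Subtract each control mean from the exosome mean within each run.** Summarise those differences, with confidence intervals, over at least three independent runs, because wells on one plate share their sources of error.

Score a donor as positive when it consistently exceeds both controls and cell number does not explain the gain. Record a precise estimate near zero as negative for this recipient, dose and duration.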